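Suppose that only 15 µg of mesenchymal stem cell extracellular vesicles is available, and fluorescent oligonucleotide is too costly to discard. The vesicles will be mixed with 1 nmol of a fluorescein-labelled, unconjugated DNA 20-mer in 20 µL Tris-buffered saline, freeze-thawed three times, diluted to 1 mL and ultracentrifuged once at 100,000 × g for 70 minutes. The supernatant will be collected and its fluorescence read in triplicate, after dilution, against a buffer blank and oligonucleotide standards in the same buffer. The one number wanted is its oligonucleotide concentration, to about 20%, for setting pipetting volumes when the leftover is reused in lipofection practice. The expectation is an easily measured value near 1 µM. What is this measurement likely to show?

One nanomole in 1 mL gives 1 µM if everything stays in solution, so the issue is whether anything could remove or misreport a fifth of it.

The vesicles could trap some during freezing and thawing. However, 15 µg should enclose roughly a tenth of a microlitre or less, which is under 1% of your 20 µL mixture. Surface binding would have to account for about 1.3 µg of DNA to reach 20%, nearly a tenth of the stated vesicle mass. That is implausible for a short, negatively charged oligonucleotide facing negatively charged membranes, with no lipid anchor or cationic reagent. Fluorescein is itself anionic at this pH and should not act as an anchor.

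The spin could move free DNA, but a 20-mer sediments at only about 1–2 S and would travel less than a millimetre in 70 minutes. Tube walls typically hold picomoles, against the thousand picomoles supplied.

Fluorescein responds to pH, and Tris shifts in pH on cooling, but that reverses on warming and your standards share the buffer. Oligonucleotide standards also account for quenching by neighbouring bases. Dilution makes inner-filter effects negligible, and any vesicles left after the spin should contribute very little background beside this much dye. Trace nuclease could leave fluorescent fragments, but cold handling in buffer without added divalent metal gives it little opportunity to digest a substantial share.

You should therefore see a strong signal corresponding to about 0.9–1.0 µM before the reading dilution. The small difference from the input would not measure vesicle loading, but the concentration should be comfortably good enough to set your practice lipofection volumes. Go ahead as planned.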